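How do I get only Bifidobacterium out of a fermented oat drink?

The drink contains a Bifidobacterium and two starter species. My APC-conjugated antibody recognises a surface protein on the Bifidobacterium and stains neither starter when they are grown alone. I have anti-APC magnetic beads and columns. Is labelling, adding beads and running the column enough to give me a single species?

Not necessarily, because starter cells can cling to the Bifidobacterium and stay attached through column washes, even with a specific antibody. Once antibody and beads are bound, wash away any serum, which inhibits trypsin. Incubate the pellet in about 500 µL of 0.25% trypsin-EDTA at 37 °C for 15 minutes, then load the column. This can detach the passengers without sacrificing fluorescence or capture. Your antigen's tolerance is unknown, so compare treated and untreated halves, digest more briefly if yield falls, and verify purity by plating and sequencing.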